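**Agreement within a method**

Longer fluorescence lifetimes in one set of retinal images might be read as a sign of older tissue. Yet merely fitting whole cells instead of small pixel groups lengthens the estimate, perhaps because more late photons are captured in each fit. Both analyses can pass routine checks.

Simulations of ring peptides can be equally persuasive. Runs under one protocol keep returning the same incorrect conformation, since none crosses the barrier that leads out of it. The mechanisms differ, but in neither case does internal consistency measure dependence on the method.

**Worked case**

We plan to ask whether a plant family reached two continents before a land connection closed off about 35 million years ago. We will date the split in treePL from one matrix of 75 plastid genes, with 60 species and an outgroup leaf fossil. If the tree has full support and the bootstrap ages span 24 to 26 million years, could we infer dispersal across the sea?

Like the peptide runs, these replicates all come from one procedure and cannot report its influence. Branch support, like a good decay fit, can remain excellent while the estimate moves. The interval could therefore exclude an overland route that the reads themselves allow.

The inference would be premature. Changing assembly and alignment can raise a plastid crown age by around three quarters with the same fossil and backbone, though neither that size nor that direction can be assumed here. Align by two defensible methods, including one that respects codons, and apply three sample-completeness filters, retaining the taxa that define the split and calibrated node. Repeat branch-length estimation, smoothing selection and bootstrap dating each time. Report the whole spread, and keep the land route open if any defensible version reaches 35 million years.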